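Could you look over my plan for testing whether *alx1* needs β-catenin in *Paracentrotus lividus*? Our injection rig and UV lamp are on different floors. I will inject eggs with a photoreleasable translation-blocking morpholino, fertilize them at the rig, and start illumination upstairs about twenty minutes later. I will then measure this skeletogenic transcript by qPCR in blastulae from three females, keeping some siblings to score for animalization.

Add a group given plain morpholino before fertilization, and let it answer the question. With release at twenty minutes, skeletogenic transcripts stay within about twofold of controls, although they vanish when the block precedes fertilization. Your siblings will not warn you, because most become animalized with either treatment.

Check that the added group loses *tbr* and *foxA*, which mark skeletogenic cells and endoderm, and examine *alx1* by both qPCR and in situ hybridization. If *alx1* disappears there, report it as dependent, however normal it looks in the embryos illuminated upstairs.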